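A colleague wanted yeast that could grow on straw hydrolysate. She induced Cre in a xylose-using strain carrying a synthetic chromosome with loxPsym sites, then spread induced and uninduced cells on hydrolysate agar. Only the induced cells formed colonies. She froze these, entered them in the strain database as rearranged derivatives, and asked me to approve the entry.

The entry should say "candidates." Her empty plates show that growth needed the induction treatment, but they cannot reveal the background among induced cells. Recombination kills or slows many cells, giving those that escape it an advantage. Most of her stocks could be unrearranged, although that expectation rests on thin evidence from another stress.

She can find out by testing a random sample with PCR primers flanking loxPsym sites, then sequencing some negatives and inspecting split reads and coverage. If p is the PCR-positive fraction and q is the rearranged fraction of sequenced negatives, her estimate is p + (1 − p)q. The counts and uncertainty belong in the entry.

Next time, she should first install a cassette that Cre inverts between wild-type loxP sites, switching cells from Ura+ to Leu+. Plating on defined medium without leucine, with enough hydrolysate inhibitors to just stop the parent, then demands tolerance and a heritable record of Cre activity together. The few survivors should be strongly enriched for rearrangements, but she should still genotype them.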